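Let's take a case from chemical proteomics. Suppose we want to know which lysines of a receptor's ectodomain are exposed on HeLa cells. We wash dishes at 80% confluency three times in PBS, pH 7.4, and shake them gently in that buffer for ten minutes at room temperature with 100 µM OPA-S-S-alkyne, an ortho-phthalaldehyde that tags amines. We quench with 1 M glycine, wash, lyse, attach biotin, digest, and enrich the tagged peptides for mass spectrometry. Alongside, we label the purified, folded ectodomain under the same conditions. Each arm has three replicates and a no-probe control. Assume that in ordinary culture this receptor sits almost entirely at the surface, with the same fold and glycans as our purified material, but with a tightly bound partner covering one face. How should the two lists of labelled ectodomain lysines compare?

A lysine is tagged when its amine is both reachable and reactive. With fold, glycans and buffer matched, most ectodomain lysines have the same local environment in both arms. Those beneath the partner are the exception, and a tightly bound partner should largely stay in place through the washes and labelling. There is also too little internal receptor to contribute much signal.

One concern is that a reactive dialdehyde could injure the cells. To change this comparison, however, injury would have to unfold the receptor, release its partner or remove it from the surface before the quench. Ten minutes at 100 µM and room temperature is a mild exposure, roughly a hundredfold or more below usual aldehyde fixative concentrations, and trafficking is slowed at that temperature. Later toxicity cannot alter tags already attached, while a few leaky cells would mainly add peptides from other proteins.

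Detection is another consideration, since purified protein gives a simpler sample than a lysate. An occasional weak peptide may be missed in the cell arm, but such losses should not cluster on one face, and recovery of the receptor's other tagged peptides shows whether coverage is adequate.

The cell list should therefore be essentially a subset of the purified list. Lysines on uncovered faces should appear in both, those under the partner should be absent or much weaker on cells, and those buried within the fold should appear in neither. Mapped onto the structure, the sites lost on cells should outline the partner's footprint.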